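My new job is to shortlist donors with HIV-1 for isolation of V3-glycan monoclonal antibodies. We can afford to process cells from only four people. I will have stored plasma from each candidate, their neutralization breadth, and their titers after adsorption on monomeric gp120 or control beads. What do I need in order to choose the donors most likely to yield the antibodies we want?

First I need every broad plasma tested on single and double N332-supersite glycan knockouts, paired with wild-type pseudoviruses. I'll look for ID50 to be more than halved in at least four backgrounds, across subtypes if possible.

Ranking by gp120 depletion could cost me good donors, because some N332-dependent plasmas retain most of their activity after adsorption. Not every lab sees that, so I'll plot depletion against knockout effect for ours. The four places will go to broad neutralizers with consistent glycan dependence, even if the beads barely touch their titers.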